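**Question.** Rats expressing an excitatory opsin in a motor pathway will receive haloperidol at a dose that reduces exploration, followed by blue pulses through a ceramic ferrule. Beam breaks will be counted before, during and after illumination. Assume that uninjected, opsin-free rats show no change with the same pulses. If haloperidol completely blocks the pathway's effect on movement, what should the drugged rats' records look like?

**Model answer.** Predicting a flat record means carrying a negative result from unchallenged animals over to challenged ones. That is unsafe, because some influences become measurable only when another input gives them something to act on. A fungal suppressor of plant immunity, for example, appears inactive until a trigger provokes the cell death that it can reduce.

Here the apparently inactive factor is visible light, and haloperidol may give it something to act on, namely drowsiness. Mice lacking opsin can increase their movement during laser pulses under raclopride, another D2 antagonist. Arousal is an untested explanation, and the evidence is narrow, so neither the occurrence nor the size of a rise can be assumed for these rats. Their records could be flat, but could also climb during illumination despite complete blockade. Such a climb would invite the false conclusion that the pathway works independently of the blocked receptors.

The sound prediction is that drugged opsin rats will change by as much as opsin-free rats given the same drug and light. Uninjected controls cannot supply that value. Run both groups with vehicle and haloperidol, matching power, timing and previous exposure. Calculate light-on minus baseline beam breaks per minute, avoiding percentages, which a low baseline inflates. Complete blockade should give a clear group difference under vehicle and one near zero, with a narrow confidence interval, under haloperidol. Only a reliable excess over the drugged controls would show that any optogenetic effect remains.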